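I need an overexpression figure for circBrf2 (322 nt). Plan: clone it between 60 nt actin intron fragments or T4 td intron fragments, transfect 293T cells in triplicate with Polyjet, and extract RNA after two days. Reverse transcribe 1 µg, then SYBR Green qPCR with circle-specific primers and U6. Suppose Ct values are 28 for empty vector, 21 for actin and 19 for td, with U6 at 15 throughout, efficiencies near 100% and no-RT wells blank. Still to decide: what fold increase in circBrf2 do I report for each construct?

My SYBR signal comes from DNA amplified across the circle's joining point. Without that junction, ordinary linear precursor should give essentially nothing, and the blank no-RT wells exclude plasmid DNA as the source.

Could the engineered introns join the wrong positions? Actin fragments use splice-site sequences, while the td ribozyme selects its sites by base pairing, so both should favour the junction they were designed to make. Grossly misjoined products would usually fail to amplify or change the product size. A small insertion could pass, particularly any td exon sequence retained by design. However, incorrect products would have to make up half the signal to shift it by one cycle, against shifts of seven and nine here. Sequencing the amplicons would settle their identity.

Linear concatemers or trans-spliced RNA could also carry the junction. They might inflate the values, but would have to supply over 99% of the signal to explain away the overexpression, which is unlikely. RNase R resistance is the usual supporting check. Repeated copying around the circle during reverse transcription should largely cancel between samples containing the same circle.

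With U6 constant, my ΔCt values are 13, 6 and 4, giving ΔΔCt values of −7 and −9. I would report about 128-fold for actin and 512-fold for td relative to empty vector, making td about four times higher. I would label the axis as relative circBrf2 level by junction RT-qPCR, normalised to U6, and plot the three transfections on a log scale.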